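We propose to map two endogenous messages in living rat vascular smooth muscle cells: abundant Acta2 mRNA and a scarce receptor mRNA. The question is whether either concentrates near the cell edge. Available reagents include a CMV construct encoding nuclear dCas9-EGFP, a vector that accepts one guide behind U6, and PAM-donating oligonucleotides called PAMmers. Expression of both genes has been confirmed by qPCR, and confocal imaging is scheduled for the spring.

Guide supply is the main design priority. Combining the current reagents could leave most dCas9 unloaded in nucleoli, making even Acta2 appear absent.

The Acta2 plasmid will therefore carry six repeats of a self-contained unit consisting of U6 promoter, spacer, scaffold and Pol III terminator. An improved scaffold will not be treated as a substitute. CMV-mCherry with a polyadenylation signal will identify transfected cells. Units will be Gibson-assembled through distinct linkers, maintained in a recombination-deficient strain and counted after propagation.

Protein will be limited by making a Tet-On dCas9 line. Doxycycline will be added 12 hours ahead of transfection and titrated from around 1 µg/mL until, in the absence of guide, only nuclei fluoresce. Images will be taken roughly 24 hours after cells receive plasmid and PAMmer, as guide alone relocates the protein only partly.

Calibration is necessary because experience with cassette number rests largely on abundant transcripts in a human line. Constructs with one, three and six units will each be paired with a non-targeting equivalent. In about 100 red cells per group, we will subtract background from the cytoplasmic and nuclear means and divide the former by the latter. Targeting values should pull away from controls as units are added. If nucleoli still dominate, we will suspect insufficient guide first.

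The receptor message may remain too dim with EGFP. For it, we will use inducible dCas9 bearing 24 SunTag epitopes with scFv-sfGFP, both nuclear-localized. Three target sites, each given two cassettes and its own PAMmer, can recruit up to 72 fluorophores.

Labeling will be accepted if it overlaps smFISH signal, weakens with a PAM-proximal mismatch, and leaves target RNA and protein abundance unchanged. Distal mismatches may be tolerated and will not serve as controls. Only then will we compare peripheral and interior cytoplasm, using intensity for Acta2 and spot density for the receptor.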